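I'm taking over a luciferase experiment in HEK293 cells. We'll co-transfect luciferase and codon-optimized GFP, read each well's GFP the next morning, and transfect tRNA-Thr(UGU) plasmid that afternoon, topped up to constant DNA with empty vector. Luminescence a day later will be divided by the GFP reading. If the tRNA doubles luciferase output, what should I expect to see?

Unequal DNA load is the usual objection, but the empty vector takes care of that.

I'm also dividing by a translated product while manipulating translation, and a ratio inherits whatever happens to its reference. In liver MRI, dividing by muscle signal can cost precision, possibly because the muscle signal itself varies. Here the danger would be bias: this tRNA raises optimized GFP in HEK293 cells even when its matching codon is nearly absent, so GFP measured at harvest would conceal some or all of the doubling.

For that to happen, though, the treatment must reach the reference before it's measured. My GFP values will be recorded hours before any tRNA plasmid arrives, and nothing afterwards can change them. They simply reflect how well each well took the first transfection. I'll divide luminescence by the morning reading as planned, and expect about twice the ratio of the empty-vector wells.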